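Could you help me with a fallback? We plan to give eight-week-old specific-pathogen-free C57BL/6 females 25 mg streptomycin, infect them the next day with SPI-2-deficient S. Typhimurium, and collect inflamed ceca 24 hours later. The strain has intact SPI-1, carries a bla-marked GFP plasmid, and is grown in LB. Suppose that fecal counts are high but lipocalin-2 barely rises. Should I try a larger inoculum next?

Your plan relies on one preparatory step for two things: making room for a newcomer, and setting the conditions in which the host responds to it. Thinning a resident community leaves survivors, and which ones remain depends on how you thin it. Two treatments can therefore make equal room while supporting quite different responses.

Here, high counts would show that streptomycin had made room, so a shortage of Salmonella would be a poor explanation. You might then blame the strain and discard a perfectly good stock. Yet SPI-2 mutants can densely colonize streptomycin-treated mice and leave them barely inflamed at 24 hours, even with SPI-1 intact. Ampicillin pretreatment gives roughly a hundredfold more lipocalin-2 at that point. The difference depends on the microbiota, although its trigger is unknown and its size may differ in your colony.

I would change the drug. Confirm that your plasmid makes the strain ampicillin-resistant, since residual antibiotic could suppress a sensitive inoculum. Give a few mice 20 mg ampicillin sodium salt in 50 µL sterile water, once, by oral gavage, and infect 24 hours later with the usual 5 × 10^7 CFU. Lipocalin-2 should be low just before infection and well above 200 ng/g a day afterwards. If cecal histology agrees, use ampicillin for every group.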